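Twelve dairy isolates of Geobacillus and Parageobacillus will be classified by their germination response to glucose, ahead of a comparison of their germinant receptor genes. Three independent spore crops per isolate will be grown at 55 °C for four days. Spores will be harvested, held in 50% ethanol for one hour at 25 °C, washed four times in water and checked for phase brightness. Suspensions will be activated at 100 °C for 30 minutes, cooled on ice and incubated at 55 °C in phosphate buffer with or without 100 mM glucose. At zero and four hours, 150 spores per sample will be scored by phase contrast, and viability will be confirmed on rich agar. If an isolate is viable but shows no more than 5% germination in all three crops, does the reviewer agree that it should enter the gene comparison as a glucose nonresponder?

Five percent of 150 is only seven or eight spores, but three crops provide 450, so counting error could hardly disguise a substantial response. All 450 would share one history, though, of ethanol followed by half an hour at 100 °C. Could that sequence remove a response the isolate normally has? Washing takes away the ethanol without necessarily undoing its effects, and tolerating each treatment separately does not guarantee tolerating both. Colonies on rich agar would not reassure me, since plates offer other germinants and more time. The design cannot separate a natural nonresponder from one made by the preparation.

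That argument only shows that the risk is open. Its size has been measured experimentally in these genera, where either treatment alone activates spores, but ethanol followed by this heating can cut glucose germination from nearly complete to 5% or less while the spores remain viable. The mechanism is unproven and few strains have been examined, yet one or two false labels among twelve could spoil the gene comparison.

So I would not agree. I would retest using a single activation, washing spores only in water, heating at 100 °C for 30 minutes and cooling on ice. Before calling any remaining negative a nonresponder, I would check that an ethanol-treated, unheated portion also fails in glucose.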